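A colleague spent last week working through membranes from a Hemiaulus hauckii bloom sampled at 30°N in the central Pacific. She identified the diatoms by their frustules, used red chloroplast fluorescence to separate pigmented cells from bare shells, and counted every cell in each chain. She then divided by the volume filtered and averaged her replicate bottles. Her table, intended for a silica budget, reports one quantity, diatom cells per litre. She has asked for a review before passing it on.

Her procedure suits her purpose, and the table can go forward.

Filters from such blooms become misleading when they are used to count the Richelia living inside H. hauckii. The symbiont may glow the same red as the chloroplasts and be lost against the membrane, so that occupied cells seem to have no partner. Anyone reporting symbiont numbers would need to press living cells open on glass and look for trichomes with terminal heterocysts. Her table reports only the diatoms. They remain countable on a filter, and an unseen symbiont does not alter how many there are.

Cells counted over the whole membrane, divided by litres of bottle water, is therefore the right estimate. She was also right to count individual cells, because chains differ in length. I would ask her to add the filtered volumes and the spread among replicate bottles, and to state whether bare shells are included, since they also contain silica. None of this requires new slides or a return to sea.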